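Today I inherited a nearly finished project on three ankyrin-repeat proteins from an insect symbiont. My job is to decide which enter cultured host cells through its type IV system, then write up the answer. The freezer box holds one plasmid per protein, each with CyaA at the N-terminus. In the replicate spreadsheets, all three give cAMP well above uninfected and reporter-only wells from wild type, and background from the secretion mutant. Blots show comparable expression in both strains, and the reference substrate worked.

Do I owe this project any more cloning? The danger with a single reporter position is that it can hide a substrate. Some proteins are delivered efficiently only with CyaA on their C-terminus, and sharing ankyrin repeats would not guarantee that these three tolerate the same design. Had one stayed at background, I would have called it inconclusive and built its reverse fusion, whatever the blot showed.

But there is no negative here to explain. Each protein has its own positive result and its own mutant comparison, so I am not borrowing a verdict from a relative. Reverse fusions might give higher or lower readings, but neither outcome would remove a protein from my list.

I will go straight to the ordinary write-up. For each protein, I will plot the independent replicates for wild type and mutant beside our background controls, add the blot, and state the reporter position and sampling time. I will report secretion-dependent delivery for all three. Nobody mapped their signals, so I will leave those locations open.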